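Calcium precipitation is meant to tell a chemist how much alginate a seaweed extract contains. With mild extracts, however, the weighed solid includes much else, such as fucose-rich polysaccharide. Repeated weighing cannot correct the excess, whereas sugar analysis can. An unselective total can be precise and still too high.

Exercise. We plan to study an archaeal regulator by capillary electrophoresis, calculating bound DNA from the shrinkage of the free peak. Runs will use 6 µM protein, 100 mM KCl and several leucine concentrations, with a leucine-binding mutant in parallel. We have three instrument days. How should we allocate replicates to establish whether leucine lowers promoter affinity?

Solution. Shrinkage records all losses together, and replication preserves any resulting bias. It corresponds to the solid's weight, with soluble complex as the alginate and any aggregated DNA as the contaminants. If leucine reduces aggregation, more runs will only strengthen a false claim of release. That is untested for this regulator, so check it first.

Preventing precipitation can restore free DNA at nearly constant affinity, and mutant replicates cannot exclude it, since it too requires leucine binding. Spend day one measuring soluble complex and comparing DNA signal before and after centrifugation. Lower the protein if much sediments. Use the remaining days for replicate titrations of cleared mixtures with no ligand, saturating leucine and a nonbinding analogue.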